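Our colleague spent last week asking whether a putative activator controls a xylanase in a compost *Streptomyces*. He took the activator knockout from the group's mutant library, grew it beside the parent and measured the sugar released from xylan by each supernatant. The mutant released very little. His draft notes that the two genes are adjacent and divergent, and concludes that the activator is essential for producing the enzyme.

Accepting "essential" now could mistake a damaged xylanase gene for an unactivated one. Library deletions follow predicted gene boundaries and can remove the start of a neighbor, giving exactly the result he expected.

He should retrieve the knockout primers, map their homology arms and see whether the DNA between them includes currently annotated xylanase coding or control sequences. If so, the draft must describe a combined disruption. Testing regulation then requires a new, internal deletion of the activator that leaves the shared upstream region whole, followed by junction sequencing and another assay.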